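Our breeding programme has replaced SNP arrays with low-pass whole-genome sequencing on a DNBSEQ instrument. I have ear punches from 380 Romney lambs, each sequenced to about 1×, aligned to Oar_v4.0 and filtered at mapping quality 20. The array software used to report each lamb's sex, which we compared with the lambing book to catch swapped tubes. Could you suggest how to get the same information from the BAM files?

Use Rx, the ratio of X coverage to autosomal coverage, and let your own lambs determine the cutoffs.

Theory puts females at 1.0 and males at 0.5, so human protocols require a confidence interval above 0.80 or below 0.60. On Oar_v4.0, however, ewes can sit near 0.74 and rams near 0.42. The human rule would leave most of your ewe lambs unassigned. Incomplete assembly is the suspected cause, and extra sequencing will not remove the shift.

1. For each lamb, divide every chromosome's filtered read count by its length.
2. Divide the X value by each of the 26 autosomal values. The mean of those ratios is Rx, and their standard deviation divided by √26 is its standard error (SE).
3. Before calling anything, plot Rx for all identically processed lambs and confirm that there are two separate modes. If you see only one, add known-sex controls, because clustering will split even a single-sex batch.
4. Run k-means with k = 2. Treat the upper cluster as XX even if it is far below 1.0. Its mean should be roughly double the lower one.
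5. Put two cutoffs in the gap, with an unassigned zone between them. Start with XX if Rx − 1.96 × SE > 0.65 and XY if Rx + 1.96 × SE < 0.50, and move them if your gap lies elsewhere. Leave other lambs undetermined.
6. Compare the calls with the lambing book and follow up individual disagreements as possible swaps.

That comparison also tests the starting cutoffs, which have no reported validation against recorded sex. If you get plenty of males, hardly any females and a tight undetermined group, revisit the cutoffs. Reserve investigations of mixed DNA or chromosomal abnormalities for lambs outside both clusters, and recalibrate whenever you change the assembly or filters.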